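Sorting gut bacteria with a sugar-binding protein is meant to reveal which species it recognises. I read that the usual clean-up removes anything undetected in the starting sample, including rare, real binders that only sorting brings into view.

Ultrasound mapping of vessels with microbubbles has a similar weakness. Retaining a fixed number of the brightest detections can wipe out faint vessels, probably because noise outranks their bubbles. In each case, a filter designed for conspicuous positives removes the inconspicuous ones wholesale.

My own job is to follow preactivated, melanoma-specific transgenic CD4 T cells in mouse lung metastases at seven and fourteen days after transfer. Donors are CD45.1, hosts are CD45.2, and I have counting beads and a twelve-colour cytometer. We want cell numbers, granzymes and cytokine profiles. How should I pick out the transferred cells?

I'd instinctively reach for CD4, but that would be my brightness cap, admitting only donors that look as expected. In this system many can be CD4-negative by day seven. Those cells have more granzyme and kill better, while fewer co-produce IFN-γ and TNF-α. I'd underestimate numbers and cytotoxicity and exaggerate polyfunctionality.

Unlike the discarded bacteria, my cells carry a label establishing their origin. I'll avoid CD4 enrichment and gate live singlets directly on CD45.1, with untransferred tumour-bearing mice as background. CD4 comes afterwards, to divide donors into subsets. At each time point I'll measure that division in unstimulated cells and report function for the total and both parts.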